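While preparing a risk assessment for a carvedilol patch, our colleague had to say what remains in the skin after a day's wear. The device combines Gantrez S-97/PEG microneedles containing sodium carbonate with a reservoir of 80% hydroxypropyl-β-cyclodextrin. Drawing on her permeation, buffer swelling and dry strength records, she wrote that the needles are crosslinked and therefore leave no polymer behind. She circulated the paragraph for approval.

The claim should be withheld. With this much cyclodextrin above them, such needles can lose their tips within a day despite being crosslinked and strong when dry. How often this happens is unknown. She needs to test the assembled device in excised skin for 24 hours, with glucose replacing cyclodextrin in a parallel set, and inspect arrays and sites microscopically before any cleaning. Tips lost only under cyclodextrin would justify changing the gel, with citric-acid-crosslinked PVA/PVP the first to try. Her statement can cover only the gel and reservoir verified together.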